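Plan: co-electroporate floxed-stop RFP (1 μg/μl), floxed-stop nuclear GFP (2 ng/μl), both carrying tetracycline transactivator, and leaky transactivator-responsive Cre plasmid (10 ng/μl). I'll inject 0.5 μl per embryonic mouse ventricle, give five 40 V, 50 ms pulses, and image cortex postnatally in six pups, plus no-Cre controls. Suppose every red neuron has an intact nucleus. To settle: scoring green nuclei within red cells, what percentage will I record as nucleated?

A red neuron must have received both the RFP and Cre plasmids, but a green nucleus requires a third plasmid. Co-electroporated constructs usually overlap well because each enters in many copies. Here, however, the GFP plasmid is 500 times more dilute than the RFP plasmid. If a cell retains roughly 100 to 500 RFP copies, it averages only 0.2 to 1 GFP copy, so about 20 to 60% of red cells would carry any. Near-complete overlap would need at least 1,500 RFP copies, with every single GFP copy giving a visible signal.

The feedback loop does not rescue this. Transactivator from the RFP plasmid raises Cre, which should recombine any GFP plasmid present, but it cannot supply a missing one. Progenitor divisions dilute the plasmids further, and one copy may be too dim to score. The no-Cre controls reveal only leaky reporter expression.

The recorded percentage will therefore be well below 100%, most likely a minority of red cells, although the exact figure depends on uptake and cannot be predicted. The rest will falsely appear to lack nuclei. Raise the GFP plasmid to about 1 μg/μl, keep only Cre dilute for sparse labelling, and confirm nuclei with DAPI.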